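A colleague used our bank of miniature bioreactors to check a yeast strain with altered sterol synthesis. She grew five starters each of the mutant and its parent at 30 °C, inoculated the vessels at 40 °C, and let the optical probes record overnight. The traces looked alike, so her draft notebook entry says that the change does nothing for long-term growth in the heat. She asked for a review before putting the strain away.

One night cannot support that conclusion. Cells fresh from 30 °C may need a couple of days of growth in the heat before a benefit emerges, and leaving saturated vessels running adds few divisions. She should keep both strains at 40 °C, note each vessel's density every 24 hours, then drain and refill it to OD600 0.1, for roughly seven cycles. The comparison belongs to the late cycles, when the end-of-day densities have stopped shifting. Little is known about how the delay varies between strains, so she should plot every cycle.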